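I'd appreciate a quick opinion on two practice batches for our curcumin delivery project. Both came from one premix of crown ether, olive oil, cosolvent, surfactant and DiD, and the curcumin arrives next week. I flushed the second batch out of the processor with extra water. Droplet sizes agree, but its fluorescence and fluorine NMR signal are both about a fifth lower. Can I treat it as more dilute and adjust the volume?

Blaming the dye would turn a simple dilution into a needless reformulation. Curcumin does lower DiD fluorescence when they share droplets, despite their separate spectra, and that calls for matched loaded and drug-free emulsions, trying DiR first. Your batches contain no curcumin, however, and the fluorine signal fell in step with fluorescence. Go ahead as you propose. Resuspend both, divide the first batch's fluorine signal by the second's, and multiply the second batch's working volume by that factor, about 1.25. Your usual DiD standard curve serves for both.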